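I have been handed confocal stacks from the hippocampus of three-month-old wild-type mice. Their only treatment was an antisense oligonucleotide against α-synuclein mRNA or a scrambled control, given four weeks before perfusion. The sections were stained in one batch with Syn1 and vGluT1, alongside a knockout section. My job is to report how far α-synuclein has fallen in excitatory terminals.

Ordinarily I would read dimmer Syn1 staining as less protein, which can overstate loss when aggregation buries its epitope at residues 91–99. In aggregating tissue I would confirm with a C-terminal antibody. But these are young wild-type mice given only an oligonucleotide, so nothing is driving aggregation, and Syn1 alone will do.

I will outline terminals on vGluT1, measure background-subtracted Syn1 intensity, and average within each mouse. Then I will report percent knockdown as 100 × (1 − treated mean / scrambled mean).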